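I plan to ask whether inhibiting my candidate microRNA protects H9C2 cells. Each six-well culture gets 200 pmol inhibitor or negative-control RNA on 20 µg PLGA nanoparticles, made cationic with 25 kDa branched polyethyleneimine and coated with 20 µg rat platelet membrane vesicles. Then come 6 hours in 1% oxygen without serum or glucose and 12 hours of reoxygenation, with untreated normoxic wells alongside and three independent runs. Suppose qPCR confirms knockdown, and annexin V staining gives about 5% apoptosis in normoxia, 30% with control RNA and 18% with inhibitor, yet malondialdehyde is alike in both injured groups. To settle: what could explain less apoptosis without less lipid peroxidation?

My first thought is that the carrier could contribute, since branched polyethyleneimine damages membranes. Assuming 2 mL per well, I have 100 nM RNA and 10 µg/mL PLGA, a light load. If polyethyleneimine is roughly a tenth of particle mass, it reaches about 1 µg/mL, against roughly 10 µg/mL for marked toxicity from free polymer, and here it is bound and coated. Both injured groups also receive the same carrier. It could add background injury, but is unlikely to create a 12-point difference.

Could malondialdehyde be missing a change? I would want it above normoxic levels and within the standard curve. Even then, rescuing 12% of the cells need barely move a bulk measurement, because survivors undergo peroxidation too. The oxidant burst starts within minutes of reoxygenation, whereas commitment to apoptosis takes hours, leaving ample time to intervene after lipids are damaged.

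I would therefore read this as real protection, removing about half of the 25-point excess apoptosis, most likely downstream of or parallel to oxidative damage. Inhibiting the microRNA could derepress a survival protein, perhaps in the Bcl-2 family or Akt pathway, so cells tolerate the same insult better. I would next examine predicted targets, cytochrome c release and cleaved caspase-3.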